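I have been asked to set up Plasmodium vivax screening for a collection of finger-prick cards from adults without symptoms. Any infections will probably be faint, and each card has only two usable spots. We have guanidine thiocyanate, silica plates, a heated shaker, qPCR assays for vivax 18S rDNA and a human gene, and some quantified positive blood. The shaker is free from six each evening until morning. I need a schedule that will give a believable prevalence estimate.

The evening slot is tempting, but incubation time is the choice most likely to ruin this job. With sparse P. falciparum, a night in guanidine thiocyanate at 65 °C can remove all detectable parasite DNA while human DNA recovery improves. If vivax does the same, I would undercount carriers with every host control passing. That evidence comes from one laboratory, the mechanism is unknown, and the effect is not established for vivax. I will therefore start short and check it myself.

First, I will dilute our positive blood into uninfected blood, dry low-density spots, and store them like the cards.

Second, I will mix 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, at pH 6.0–6.5, in the fume hood. I will not swap the salt or alter the alcohol, since either could cost parasite signal.

Third, I will shake the spots at 65 °C for one hour, then immediately bind, wash and elute. That means booking daytime use. Any cards I cannot finish will stay dry until the next day.

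Fourth, before adopting any longer incubation, I will compare it with that hour, using at least three weak spots per condition and duplicate reactions. With efficient amplification, relative recovery is about 2^(reference Ct − new Ct), using the vivax Ct. A delay of three cycles would leave about an eighth of the DNA, whatever the human gene did. I will confirm the chosen condition in the final screening assay and set expected Ct values from my own eluates.

Finally, each batch will carry a blank and a weak vivax spot. If that positive fails, none of the batch's negatives will enter the prevalence estimate until I have fixed the fault and extracted their second spots.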